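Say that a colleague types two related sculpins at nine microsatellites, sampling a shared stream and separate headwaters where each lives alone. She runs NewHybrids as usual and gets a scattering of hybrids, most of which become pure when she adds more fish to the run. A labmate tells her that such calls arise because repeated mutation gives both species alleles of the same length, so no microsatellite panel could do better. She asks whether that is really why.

That explanation is possible, but it has not been demonstrated. Small panels can produce false hybrids, and too few informative loci, a permissive cutoff or poor references could be responsible instead. In those cases, improving the panel or the analysis might be enough, so she has no grounds yet for writing off microsatellites.

What her routine run lacks is an error rate, and she can get one without knowing the cause. She should simulate pure fish, F1s, F2s and backcrosses from the headwater samples, then analyze them with unchanged settings. She should count both the pure fish called hybrid and the hybrids overlooked. Evidence of interbreeding requires few errors of either kind, plus stream calls that greatly outnumber the expected false ones across different sets of fish. Calls that vanish when more fish are added do not meet that standard.

If the check fails, a stricter cutoff is the first adjustment to try, judged on the same simulations. To settle the identity of the shifting fish, she should record them as putative hybrids and genotype them at thousands of SNPs beside pure fish of both species.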